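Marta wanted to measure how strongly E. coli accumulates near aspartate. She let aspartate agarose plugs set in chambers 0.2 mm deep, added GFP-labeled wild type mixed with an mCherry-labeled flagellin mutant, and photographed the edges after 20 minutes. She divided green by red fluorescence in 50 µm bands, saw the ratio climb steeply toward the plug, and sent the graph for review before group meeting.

The graph cannot yet show how strong the attraction is, because it assumes that the red cells are evenly spread. Non-swimmers added after a plug has set can be nearly absent beside it, reaching a plateau farther out. As their count approaches zero, the ratio soars whether or not green cells are attracted.

The probable reason is a stagnant, cell-free layer that loading does not displace. Crossing takes about t = w²/(2D). For an illustrative width of 50 µm, non-swimmers with D near 0.2 µm²/s need almost two hours. Swimmers, with an effective D of a few hundred, need seconds.

Marta should redo the measurement as follows.

1. Most importantly, change the baseline. Run wild type with buffer-only plugs, and a swimming mutant lacking the aspartate receptor Tar with aspartate plugs. Neither should accumulate much, and the mutant also controls for aspartate metabolism.
2. Put zero at the visible gel boundary, since the first cells may lie beyond it.
3. Photograph every condition at 20 minutes, on opposite sides of about four independent plugs.
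4. Use bands parallel to the edge and no wider than 10 µm, since her broad ones could hide a gap. Divide each profile by its distant plateau.
5. Plot red alone, and take the distance at half its plateau as the gap width.
6. Divide the normalized wild-type aspartate profile by each swimming control. Drop sparsely occupied bands from any fluorescence ratio, because they report background.

The gap is known from one chamber design and its mechanism is untested, so she should also load non-swimmers around a buffer plug. A loading gap should be there immediately, exclude cell-sized inert beads, and admit swimmers. Excluded swimmers would suggest a gel skirt or misplaced boundary, and a widening gap would suggest flow.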